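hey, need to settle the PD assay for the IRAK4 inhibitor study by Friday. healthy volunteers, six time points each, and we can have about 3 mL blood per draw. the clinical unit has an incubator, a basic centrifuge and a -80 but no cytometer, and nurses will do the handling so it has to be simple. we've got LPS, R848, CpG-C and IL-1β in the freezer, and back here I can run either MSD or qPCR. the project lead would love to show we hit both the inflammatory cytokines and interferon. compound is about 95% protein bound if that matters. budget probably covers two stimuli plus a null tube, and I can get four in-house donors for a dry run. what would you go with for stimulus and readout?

I'd use R848, LPS and a null, read by MSD for TNF, IL-6, IFN-α and IP-10. R848 covers both inflammatory cytokines and interferon. LPS adds a second receptor, though expect partial inhibition. CpG-C is unreliable in whole blood.

Prefill and freeze tubes with small stimulus volumes, keeping blood at least 90% undiluted because dilution shifts drug binding. Nurses add 0.8 mL heparinized blood within 30 minutes, incubate at 37°C for six hours, spin and freeze the plasma.

In the dry run, try 0.3 to 3 µM R848 and 1 to 100 ng/mL LPS with a compound titration, and choose submaximal doses with measurable IFN-α. If IFN-α is marginal or harvests fall overnight, test 24 hours for all samples. Take two predose baselines if you can, since everything is normalized to them.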